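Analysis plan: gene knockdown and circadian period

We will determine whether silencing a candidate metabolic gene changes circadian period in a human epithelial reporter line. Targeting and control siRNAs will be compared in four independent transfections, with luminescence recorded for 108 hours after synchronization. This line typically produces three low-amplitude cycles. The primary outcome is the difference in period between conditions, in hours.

These traces arise from the summed light of many cells, whose rhythms fade and drift apart after synchronization. Successive cycles can therefore differ in shape, and different period estimators may return significant effects with opposite signs. No single estimator will decide our conclusion.

After removing spikes and the initial 12 hours, we will subtract a centered 24-hour moving average and smooth over three hours. All estimates will use hours 24 to 96. Rhythmicity will be tested separately and reported by condition.

Each well will contribute a damped cosine period and four mean intervals, taken between peaks, troughs, rising mean-crossings and falling mean-crossings. These will not be pooled. Each will undergo its own Bonferroni-corrected test with 10,000 label permutations within transfections.

All five differences will be published under rules fixed in advance. Concordant signs will be reported as a direction and range, even where some are nonsignificant. An effect confined to one estimator will be labeled tentative. Significant effects of opposite sign will be declared unresolved and followed up with a second clock reporter.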